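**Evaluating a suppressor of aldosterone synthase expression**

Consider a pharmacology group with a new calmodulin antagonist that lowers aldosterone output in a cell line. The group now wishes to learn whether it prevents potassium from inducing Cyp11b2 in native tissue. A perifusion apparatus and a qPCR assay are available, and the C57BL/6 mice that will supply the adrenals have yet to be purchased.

Purchase females. Moving from 3 to 5 mM K+ for 90 minutes approximately doubles Cyp11b2 mRNA in their adrenal fragments. Males, customarily chosen to avoid the estrous cycle, can leave the antagonist with no induction to prevent. This difference is only lightly documented, so anyone requiring males should validate a stimulus against female positive controls.

Assign about six eight-week-old animals each to antagonist, vehicle and 10 nM tacrolimus, which should abolish the response. Feed a diet below 0.02% potassium overnight, a step of untested necessity. Perifuse cleaned, quartered glands with carbogen-gassed medium (37°C, 0.15 mL/min). After 30 minutes at 3 mM K+ and 60 minutes of pretreatment, raise one gland per animal to 5 mM for 90 minutes, maintaining treatment in both.

Induction equals 2^(−ΔΔCt), where ΔΔCt is the stimulated gland's reference-normalized Ct minus its partner's. Compare treatments on ΔΔCt only after vehicle shows a shift of about one cycle. When that shift is missing, examine sex and diet first.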